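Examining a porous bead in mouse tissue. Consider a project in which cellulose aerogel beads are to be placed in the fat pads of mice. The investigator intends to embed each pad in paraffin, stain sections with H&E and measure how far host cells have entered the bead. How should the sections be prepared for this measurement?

First establish that the bead stays on the slide. Polyurea-crosslinked silica aerogel in rat paraffin sections readily detaches from poly-L-lysine, silane and Superfrost slides early in H&E staining, but remains on egg albumin-coated glass. Neither the loss nor the remedy can be assumed for cellulose. Take a block with an exposed bead, mount alternating sections on ordinary and albumin slides, and dry and stain them together. Inspect before dewaxing and after coverslipping. Treat unexplained holes as not assessable, and measure ingrowth on a slide type that keeps the bead.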